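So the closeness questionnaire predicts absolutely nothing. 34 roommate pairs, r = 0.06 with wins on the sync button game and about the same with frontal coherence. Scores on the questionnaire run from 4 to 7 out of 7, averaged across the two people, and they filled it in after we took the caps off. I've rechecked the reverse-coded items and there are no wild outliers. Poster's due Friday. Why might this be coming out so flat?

Most likely any effect is modest and 34 pairs can't resolve it. Your 95% interval runs from about -0.28 to 0.39, and detecting a true r of 0.3 with 80% power takes about 85 pairs. Three things could flatten it further:

1. Everyone is fairly close. Scores cover only the upper half of the scale, and averaging hides disagreement. Check for bunching near 6 or 7, and try the lower partner's score as a labeled exploratory analysis.
2. The outcomes may say little about the pair. Wins can mostly reflect steady individual reaction times, and coherence is noisy. If your win window is (RT1 + RT2)/8, two people simply reacting as fast as possible can win without coordinating, though how often varies between samples. Look for RTs bunched near 300 ms, compare real pairs with shuffled partners, and check odd versus even trial reliability for wins. If that is poor, try the median gap between presses.
3. The game may have colored the ratings, since they came afterward. That would more likely inflate the correlation with wins, so just note it and give the questionnaire first next time.

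Before Friday, I'd prioritize the shuffle. If people score as well with someone they never played with, closeness has little to explain. Then show both scatterplots with intervals and write, "Among relatively close roommates, we found no clear association between closeness and performance or frontal coherence, though moderate effects remain possible." For a follow-up, adding stranger pairs would give you the missing range.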